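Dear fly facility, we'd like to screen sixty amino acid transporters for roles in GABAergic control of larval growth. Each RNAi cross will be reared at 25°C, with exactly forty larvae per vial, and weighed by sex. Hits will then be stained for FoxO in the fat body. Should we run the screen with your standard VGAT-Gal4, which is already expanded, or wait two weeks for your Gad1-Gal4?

Uneven crowding is the usual worry in a size screen, but your fixed density takes care of that. What concerns us is that a single marker will both choose the cells you disturb and supply their name. When another population shares that marker, it is disturbed too, and its contribution goes unrecognised. Immunologists meet this with an antibody meant to remove neutrophils from mice. In allergic lungs, eosinophils also carry its target and can disappear, probably by direct depletion, leaving neutrophils credited with their work.

For you, any growth-regulating bystanders within the driver could fill the list with reproducible hits that have nothing to do with GABAergic neurons.

We would wait for Gad1-Gal4. In larvae, the standard VGAT-Gal4 labels the insulin-producing cells (IPCs), seven growth regulators per hemisphere, and Gad1-Gal4 doesn't. Neither pattern is wholly GABA-positive, so stain a reporter cross for GABA and Ilp2, and describe hits as required in Gad1-Gal4-expressing cells.

If you later retest with VGAT-Gal4, a matching weight change may come from different neurons. Normal FoxO localisation won't resolve this, since IPCs appear able to affect size independently of insulin-like peptides. Test those hits with Ilp2-Gal4, and repeat the VGAT-Gal4 knockdown with Ilp2-LexA and LexAop-Gal80 to protect IPCs. With protection confirmed by reporter loss, their share of the effect should disappear.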